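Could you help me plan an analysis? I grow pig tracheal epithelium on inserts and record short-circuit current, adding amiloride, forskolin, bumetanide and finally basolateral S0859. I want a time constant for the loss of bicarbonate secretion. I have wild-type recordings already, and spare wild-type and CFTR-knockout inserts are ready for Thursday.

First record S0859 against vehicle without functioning CFTR. In human bronchial cultures, it briefly raises current despite CFTR block, probably through calcium-activated chloride channels, distorting fits begun at addition.

If your knockouts show this rise, start the wild-type fits after it ends. Alternatively, use apical CaCCinh-A01, once you have verified that it abolishes the rise and preserves CFTR current.

Subtract the knockout response only if it comes back to baseline. In pig cultures, expect it to settle lower, in which case subtraction would erase genuine inhibition.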